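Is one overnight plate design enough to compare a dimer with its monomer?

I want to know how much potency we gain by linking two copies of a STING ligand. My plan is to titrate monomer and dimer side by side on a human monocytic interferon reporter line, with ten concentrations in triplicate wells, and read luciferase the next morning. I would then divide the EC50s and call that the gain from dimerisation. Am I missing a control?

You are missing a second readout time. Luciferase builds up throughout the incubation, and a single reading cannot reveal whether your gain depends on when you stopped. In THP-1 interferon reporter cells, diABZI-3 leads SR-717 by about 70 times more at 24 hours than at 8, likely helped by its slower activation of STING. Your pair could drift by a quite different amount, or hold steady.

Read complete curves at 8 and 24 hours in three independent runs. Add enough dilutions to accommodate a 100-fold shift, and make sure every curve has a floor and a ceiling. For each run and time, compute R = EC50(monomer) / EC50(dimer), then test across runs for a change in log R.

A steady R can be quoted for that window. For a moving R, give both values with their times and add a later reading to look for levelling. Then try comparing onset by blotting phospho-STING over 0.5–6 hours at each compound's EC80, noting which reading supplied that dose. Add the early plate now, and leave the blots until you know the ratio moves.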